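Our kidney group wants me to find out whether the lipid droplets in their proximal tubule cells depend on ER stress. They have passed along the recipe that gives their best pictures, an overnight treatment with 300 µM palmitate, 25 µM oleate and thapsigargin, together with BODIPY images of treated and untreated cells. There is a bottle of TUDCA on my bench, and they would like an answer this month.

Their best-picture recipe could give me a false negative, because heavy palmitate loading can completely hide a chaperone's effect. I will keep the oleate and try 0, 50, 100, 200 and 300 µM palmitate, with and without thapsigargin, each with and without TUDCA pretreatment. At each load, subtracting the fatty-acid-only lipid per cell tells me what thapsigargin adds. I will judge rescue by how much of that increment TUDCA removes, at the lowest load where the increment is clear. Hepatocyte thresholds may not transfer to kidney cells, so this pilot must set ours.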